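Things declared off often run on at a low level, and a large source makes that remainder count. I've been reading about reaching experiments, where people adapt to a rotated cursor and are sometimes told to stop aiming deliberately, so that unconscious learning can be measured. Some aiming probably persists. Since people aim more when relearning, unconscious learning gets credit for an improvement that isn't its own.

Now for my own job.

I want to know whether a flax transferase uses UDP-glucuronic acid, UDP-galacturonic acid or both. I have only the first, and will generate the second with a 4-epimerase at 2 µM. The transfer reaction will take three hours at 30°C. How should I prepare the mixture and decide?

I too need one process to stop so that I can measure another, though the likeness is only logical. Lingering epimerase would be my lingering aim. It would feed the unused sugar into the used one, and I'd credit the transferase with both.

I would have reached for ultrafiltration, but on limited evidence that can leave enough epimerase to keep isomers exchanging. So whatever removal I use, I'll add fresh UDP-glucuronic acid to an aliquot and watch for its epimer for three hours. Any conversion means another method and another test. I'll also run the starting sugar without ever adding epimerase. My assignment will rest on these reactions and on which sugar turns up in the product, sampled from early on.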